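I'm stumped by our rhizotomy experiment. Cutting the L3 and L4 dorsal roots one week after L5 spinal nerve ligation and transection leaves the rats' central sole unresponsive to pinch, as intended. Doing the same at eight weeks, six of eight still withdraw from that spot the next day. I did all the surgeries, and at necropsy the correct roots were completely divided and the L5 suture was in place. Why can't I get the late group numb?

My best bet is that L5 has regenerated. Its axons can bypass an intact suture, rejoin the sciatic nerve and reach the paw in three to four weeks, giving only your late group a route through the uncut L5 root. Alternatively, spared afferents, most likely L6, may have sprouted into the sole or strengthened centrally. Regrowth may vary with technique, so test your responders.

- Map the responsive area, then cut the L5 dorsal root. Loss of withdrawal confirms this route. At necropsy, inspect the ligature's ventral side under a dissecting microscope and stain any bridging tissue for neurofilament.
- If withdrawal persists, cut the L6 dorsal root. Lateral sensitivity suggests L6.
- If both fail, block the saphenous nerve with lidocaine to check for L2 input.

For the next cohort, add the responsible root at both time points. If you can't pilot this, cut L3 through L6, provided your design doesn't need L5 input, and watch closely for autotomy.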